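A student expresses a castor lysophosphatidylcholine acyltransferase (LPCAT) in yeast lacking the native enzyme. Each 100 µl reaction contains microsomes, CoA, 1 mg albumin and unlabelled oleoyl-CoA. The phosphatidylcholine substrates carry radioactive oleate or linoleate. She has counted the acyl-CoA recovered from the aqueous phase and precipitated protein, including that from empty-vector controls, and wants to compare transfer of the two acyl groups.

**1. When does counting only acyl-CoA mislead?**

It misleads when the product is destroyed. Yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA, which albumin barely protects, so ricinoleate transfer must include the free acid.

**2. Does that apply here?**

It does not. Her labels are oleate and linoleate, ordinary unsaturated C18 groups whose CoA esters remain recoverable with abundant albumin. The enzyme's castor origin does not change this.

**3. How should she proceed?**

She should subtract the empty-vector counts from each acyl-CoA count, divide by the corresponding specific radioactivity, and compare the amounts directly.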